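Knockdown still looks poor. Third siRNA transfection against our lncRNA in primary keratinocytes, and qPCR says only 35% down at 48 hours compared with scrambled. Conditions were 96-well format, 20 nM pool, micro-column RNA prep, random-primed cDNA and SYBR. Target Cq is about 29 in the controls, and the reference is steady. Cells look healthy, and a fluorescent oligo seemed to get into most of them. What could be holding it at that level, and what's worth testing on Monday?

My best bet is that much of the transcript is nuclear, where siRNA works poorly. However, first exclude genomic DNA, since you don't mention no-RT controls. Micro preps can carry some over even when the kit includes DNase, and at Cq 29 it could mask a good knockdown while leaving an abundant reference unaffected.

On Monday, run your existing RNA with and without RT. A no-RT Cq around 30 would mean DNA supplies roughly half the control signal, making your true knockdown nearer 70%. If so, treat with DNase in solution and repeat both reactions, since some DNA can survive the digest. Use junction-spanning primers if the transcript is spliced. These also avoid the nascent RNA that random priming picks up. A no-RT signal five or more cycles later is negligible. Check the melt curves for primer dimers too.

The other candidate is weak delivery or a weak pool, since fluorescent oligos can look convincing while trapped in endosomes. Transfect a validated siRNA against a housekeeping gene alongside your individual siRNAs at 20 and 50 nM, checking that they target the isoform you measure. If the positive control gives under 70 to 80% knockdown, optimise the lipid dose and cell density.

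If both checks pass, fractionate the cells, with MALAT1 as a nuclear marker. For a nuclear transcript, try three or four antisense gapmers at 10 to 50 nM, keeping CRISPRi as the fallback.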